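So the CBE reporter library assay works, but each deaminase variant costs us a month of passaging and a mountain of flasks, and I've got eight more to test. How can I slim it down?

I'd shrink the library and shorten the assay, then run all eight in parallel.

1. Pick 500 to 1,000 targets balanced across C position, sequence context and efficiency. At 500-fold coverage, you need only 250,000 to 500,000 editor-positive cells per replicate.
2. Integrate that library once and freeze a large batch.
3. Deliver each editor by plasmid or mRNA, enrich for recipients if needed, and harvest after three to five days. Run duplicates with your current editor and a no-editor control.

First, subsample your existing data to check that the smaller set recovers the same window and motif. If recloning is a nuisance, keep the full library and just shorten the assay. Match expression across variants, and save stable lines for the best one or two.

Even with constitutive expression, plan to pool reads from days 10, 14 and 17 after infection, since editing can fall and replicates diverge from about three weeks. Confirm that window with one time course in your cells.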